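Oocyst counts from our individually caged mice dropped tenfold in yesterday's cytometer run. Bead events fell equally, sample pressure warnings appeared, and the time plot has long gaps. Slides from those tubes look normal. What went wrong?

You most likely had a partial clog in the sample probe or flow cell, probably from fecal debris. Beads and oocysts falling together means less sample reached the laser, and the pressure warnings and gaps fit interrupted flow. The normal slides argue against any real drop in shedding.

Remove the tube, backflush or prime, then run the manufacturer's cleaning cycle, typically 10% household bleach for five to ten minutes followed by water for as long. Now run beads alone. A steady time plot at the usual event rate means you've cleared it.

If flow is still erratic, look for air or a pressure leak. Check the sheath level and tank lid, purge the sheath filter, and inspect the tube and its seal if your instrument pressurizes samples. If warnings persist, ask the facility to clear or replace the probe.

Keep the samples at 4°C in the dark and rerun them soon, restaining fresh aliquots if the signal has faded. Pass them through 35 to 40 µm mesh, dilute any thick ones, vortex just before loading, and flush between tubes. For fresh aliquots, add beads after filtering.

Don't use yesterday's counts, even corrected to beads, since low event numbers and unstable flow make the ratio less reliable. If the cytometer stays down, count by hemocytometer or quantitative immunofluorescence.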